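A biochemist who sees a strong band just above a membrane protein's predicted mass will naturally assume that the cell has attached sugars to it. Yet warming such proteins in harsh detergent, to prepare them for the gel, can clump most of the material into just such a band. The real single molecules look like a minor component.

What carries over to other fields is that a treatment meant only to make something measurable can also turn it into something else.

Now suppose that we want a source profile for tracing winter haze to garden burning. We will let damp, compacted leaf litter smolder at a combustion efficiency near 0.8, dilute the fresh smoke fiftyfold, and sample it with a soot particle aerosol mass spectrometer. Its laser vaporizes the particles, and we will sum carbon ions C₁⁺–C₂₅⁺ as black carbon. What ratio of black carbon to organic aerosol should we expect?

Again we are heating fragile material before identifying it, and whatever the heat makes will be credited to the sample. The laser corresponds to the warm detergent, and the smoke's organics to the protein. They probably char, giving ions that pass for soot. Expect a ratio up to roughly ten times too high, and so too much soot blamed on gardeners.

The biochemist can leave out the heating. We need our laser, so we must choose among the ions. Experience, so far limited to one instrument, places the excess at C₅⁺ and above, which can supply about 90% of the cluster signal. C₅⁺ is the worst, so count only C₁⁺–C₄⁺. Calibrate on those four ions, divide by organic aerosol from the same laser-on periods, and check the ratio against thermal-optical analysis of filters.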